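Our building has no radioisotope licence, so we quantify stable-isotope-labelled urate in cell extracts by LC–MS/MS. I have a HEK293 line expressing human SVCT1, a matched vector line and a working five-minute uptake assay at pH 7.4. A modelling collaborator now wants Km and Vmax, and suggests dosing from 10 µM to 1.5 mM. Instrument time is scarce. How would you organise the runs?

Your top dose of 1.5 mM will be hard to dissolve at pH 7.4, and undissolved urate could mimic saturation. Plan on pH 10. Whatever the detector, expect SVCT1 to retain essentially its full five-minute uptake there, despite dianion formation. This rests on few measurements, so spend your first run checking it.

Dose both lines with 10 µM labelled urate at each pH in sodium-matched Krebs–Ringer buffer, with 20 mM CAPS for pH 10. Confirm linear uptake and intact cells. Calculate rates as pmol per milligram of protein per minute, subtract the vector line at each pH, and put a confidence interval on the alkaline-to-neutral ratio.

If it is close to one, use the second run for the full series at pH 10 and fit v = Vmax × S/(Km + S). Otherwise, report rate divided by concentration over the soluble neutral range.

Tell your collaborator that alkaline constants may differ from physiological ones even when tracer uptake matches. Human SVCT1's Km also lies near your highest dose, so expect a wide interval.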